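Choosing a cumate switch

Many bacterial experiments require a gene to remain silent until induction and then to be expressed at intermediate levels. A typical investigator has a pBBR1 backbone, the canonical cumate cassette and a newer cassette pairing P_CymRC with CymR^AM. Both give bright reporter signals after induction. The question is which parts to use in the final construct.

The best starting design draws on both. Keep the newer cassette's promoter and codon-optimized repressor gene, but restore the wild-type residues serine 110 and alanine 171. Using CymR^AM unchanged falls short because its S110G and A171V substitutions increase uninduced expression and shorten the useful dose range, even in E. coli.

The hybrid should leak less than either parent, although support is limited to pBBR1 in two species. Compare all three in the intended host, using solvent alone and a few micromolar to about 200 µM cumate, or more if needed for a plateau. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600), and evaluate baseline, peak and graded range separately.

Confirm repression by western blot and then by a sensitive enzyme assay against an enzyme-free control. Troublesome residual activity is a reason to test single-copy integration. Physiological work also requires empty-circuit and backbone-only controls, each with and without inducer.

The evolved repressor remains a reasonable choice when responding to low doses matters more than staying off.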